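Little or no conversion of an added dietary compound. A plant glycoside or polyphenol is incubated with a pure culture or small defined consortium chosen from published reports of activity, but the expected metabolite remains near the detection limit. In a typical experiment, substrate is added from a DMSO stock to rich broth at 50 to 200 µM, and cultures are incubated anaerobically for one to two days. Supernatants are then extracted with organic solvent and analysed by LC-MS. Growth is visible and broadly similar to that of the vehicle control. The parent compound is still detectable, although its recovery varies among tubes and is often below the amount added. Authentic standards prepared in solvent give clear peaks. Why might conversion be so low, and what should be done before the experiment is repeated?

My best bet is that the cells aren't expressing the activity in rich broth, but the poor parent recovery means you first need to rule out analytical losses. Standards in solvent test neither extraction nor ion suppression.

1. Check the measurement. Spike parent and metabolite into spent culture before extraction, and into blank extract afterwards. A weak signal only in the first indicates extraction loss, while a weak signal in both points to suppression. Glycosides extract poorly into ethyl acetate, phenolic acids need acidification, and aglycones often stay with the pellet or plastic. Try extracting whole culture with three volumes of cold methanol, using an internal standard and matrix-matched calibration.
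2. Encourage expression. Sugars can repress glycosidases, and some pathways need induction or appear late. Compare your broth with a low-sugar version, pregrow with about 20 µM substrate, and sample at 0, 6, 24, 48 and 120 hours. Use fully reduced medium and any published supplements, since good growth doesn't guarantee conversion.
3. Confirm the strain and the step it performs. Activity is often strain specific, and even a type strain can lack a working pathway, so check that you have the exact strain reported. If yours differs and the genes are known, check that they are present and free of premature stops or frameshifts, since a broken gene still gives a BLAST hit. An organism that converts the aglycone may also be unable to remove the sugar. Feed the aglycone separately, and add a deglycosylating partner if only that works. Search full-scan data for intermediates and downstream products too.
4. Check that the substrate stays available. Incubate it in sterile broth and with heat-killed cells. Low recovery at time zero suggests precipitation or poor extraction, progressive loss in sterile broth suggests instability, and extra loss with dead cells suggests binding. Try 20 to 50 µM in glass, keeping DMSO at or below 0.5%.

Do the spike test first, then a small triplicate pilot with these controls and a known converter under its published conditions. Harvest a whole tube per time point so that precipitate can't skew sampling. If conversion remains low, try washed, concentrated cells in anaerobic buffer, and change strain if only the positive control works.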